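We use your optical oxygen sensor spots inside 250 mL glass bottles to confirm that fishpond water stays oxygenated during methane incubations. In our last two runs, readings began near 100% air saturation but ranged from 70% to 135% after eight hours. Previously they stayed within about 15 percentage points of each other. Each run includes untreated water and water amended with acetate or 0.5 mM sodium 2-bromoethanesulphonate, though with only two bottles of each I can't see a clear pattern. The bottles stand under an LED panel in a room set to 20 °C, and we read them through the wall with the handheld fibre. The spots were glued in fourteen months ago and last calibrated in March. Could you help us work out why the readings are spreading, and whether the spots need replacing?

The spots are probably fine, since they agree initially. The likeliest cause is real variation in photosynthesis and respiration, followed by LED warming.

1. Read every spot in air-saturated water and fresh 1% sodium sulphite at 20 °C, then recalibrate. Replace any that are peeling, unstable or low in signal.
2. Run four bottles per treatment in shuffled positions, plus foil-wrapped partners. Highs confined to lit bottles indicate photosynthesis, so dim or even out the light. Lows with acetate indicate respiration, so shorten the run or reduce the dose. Bromoethanesulphonate may also affect the plankton.
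3. Include a lit bottle of sterile water. If it warms or drifts, use a water bath.

Mix gently and shade each spot before reading. If the spread remains unexplained, send us your raw phase, amplitude and temperature data.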